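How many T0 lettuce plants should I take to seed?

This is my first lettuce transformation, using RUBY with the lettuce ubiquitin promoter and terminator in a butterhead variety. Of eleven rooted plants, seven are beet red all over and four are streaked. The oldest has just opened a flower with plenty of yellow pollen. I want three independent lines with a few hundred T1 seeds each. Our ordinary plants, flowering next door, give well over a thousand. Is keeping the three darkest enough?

Keep all eleven, and fetch pollen from next door this morning. Solid red plants with that construct tend to give somewhere between no selfed seed and about fifty. Healthy leaves and yellow pollen do not rule this out. They seem to be male sterile while still working as mothers, though the evidence is thin enough that you should watch your own seed set closely.

As each red plant starts flowering, rub freshly opened wild-type heads over its stigmas. Mark the treated heads and pick them roughly two weeks later. Let unmarked heads self, and packet their seed separately. Count only plump seeds, and expect dozens per line even with this help.

Your streaked plants are useful insurance because they generally make seed, and some offspring may be red throughout. With a single insertion, about half the crossed seedlings and three quarters of the selfed ones should be pigmented.

If hundreds per line are essential, start another transformation with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. That weaker combination gives pink plants that are usually fertile.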